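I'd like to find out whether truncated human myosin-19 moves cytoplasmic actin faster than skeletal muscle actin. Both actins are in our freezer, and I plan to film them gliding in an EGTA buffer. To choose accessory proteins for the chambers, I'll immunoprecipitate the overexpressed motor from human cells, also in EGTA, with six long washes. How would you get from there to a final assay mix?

Give both actins the same EGTA mix, with 4 µM calmodulin and no extra regulatory light chain RLC12B, using motor coexpressed with both chains. Your immunoprecipitation would point you the wrong way, because heavy washing in EGTA leaves RLC12B enriched but not calmodulin. This motor nevertheless needs calmodulin in EGTA, where adding it roughly triples speed. Surplus RLC12B takes back part of that gain.

For partner identification, pair a 1 mM EGTA capture with a 1 mM calcium capture, which reveals calmodulin. Score each against an IQ-deleted control, and accept candidates from either.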